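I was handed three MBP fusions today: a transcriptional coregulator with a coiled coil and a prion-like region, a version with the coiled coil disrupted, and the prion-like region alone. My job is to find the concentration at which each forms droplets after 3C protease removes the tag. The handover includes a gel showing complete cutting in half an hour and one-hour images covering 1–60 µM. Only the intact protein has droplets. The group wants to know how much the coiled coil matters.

Condensation can lag far behind cleavage when prion-like proteins interact weakly. They may sit clear for 10–12 hours at concentrations that ultimately give droplets, and two of my constructs fit that description. I therefore cannot write "above 60 µM" or calculate a fold change from these images without risking an inflated role for the coiled coil. I will log both as having no droplets at one hour, with thresholds undetermined. A monomer peak on the sizing column would not settle it, because protein can remain monodisperse during the delay.

The essential change is to let everything incubate overnight and compare it at one late time. I could revisit the old wells if they had stayed sealed, but I want a wider range anyway.

1. I will concentrate the two weak constructs with MBP still attached and take their series to at least 300 µM, if solubility allows. The intact protein needs dilutions low enough to include clear wells.
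2. I will add 3C this evening, seal each chamber straight away, and keep everything at 20°C. Evaporation would otherwise raise the concentrations. Separate aliquots will go on a gel to confirm cutting.
3. I will score all three at 14 hours, which meets the 12-hour minimum. Any earlier pictures will serve only for kinetics.
4. I will return at 24 hours. If droplets have reached lower concentrations, I will postpone the comparison until the slowest construct settles. I also need to check that late objects are round droplets rather than fibrils or clumps.
5. I will report each threshold as the interval between the highest clear concentration and the lowest with droplets, together with time, temperature and buffer.

Slow nucleation is only the likely explanation, and the 12-hour guide rests on one family of constructs, so my own time course decides. These will be apparent thresholds unless I can show a stable supernatant concentration that is independent of how much protein I loaded.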